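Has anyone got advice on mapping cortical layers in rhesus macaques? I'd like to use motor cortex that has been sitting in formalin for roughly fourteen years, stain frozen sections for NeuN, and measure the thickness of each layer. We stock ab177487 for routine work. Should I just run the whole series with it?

Run a pilot first. In floating cryosections of human prefrontal cortex, ab177487 labels neurons well after one year of formalin but hardly at all from five, whereas mouse ab104224 works at twenty. That contrast isn't established for macaque motor cortex, and findings vary by lab.

After citrate retrieval, try both Abcam antibodies at 1:5,000 on neighbouring sections from your oldest block and on briefly fixed macaque cortex. Blank layers needn't mean missing neurons, and Nissl fades too. Compare animals with similar fixation times, and choose ab104224 if it shows more neurons.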